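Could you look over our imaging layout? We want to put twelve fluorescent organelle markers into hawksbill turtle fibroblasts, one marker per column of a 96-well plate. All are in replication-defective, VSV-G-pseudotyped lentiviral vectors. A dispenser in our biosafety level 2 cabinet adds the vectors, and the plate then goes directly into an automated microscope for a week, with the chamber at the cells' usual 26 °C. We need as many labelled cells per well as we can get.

Give the plate 16 hours at 37 °C with the vectors before it goes into the microscope. Your current schedule makes infection happen at 26 °C, where mammalian retroviral vectors tend to perform badly. Sea turtle fibroblasts can cope with 12–20 hours of warmth even though they are grown cooler.

Aim for 40% confluence on the day. Dispense 100 µL per well, half filtered supernatant and half complete medium, containing 4–8 µg/mL polybrene. Use a humidified incubator with 5% CO₂ for the warm period. Next morning, exchange the medium and start imaging at 26 °C. Assess labelling on day three, but wait until days five to seven for a verdict.

Lentiviral delivery does work with overnight warming, though its advantage over cooler infection is inferred from related vectors. Rehearse with EGFP on three plates, at 26, 30 and 37 °C, keeping everything else equal. Include replicates, plus wells receiving only medium or only medium with polybrene. Your microscope can then show which plate has the most labelled cells that survive and divide.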